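It is easy to write off a rat lymph vessel as unable to sense flow when its contractions carry on unchanged. Yet modest pressure gradients that inhibit short segments rarely affect healthy long ones, probably because their greater resistance leaves too little shear. Supplying arginine, the precursor of the signal nitric oxide, can reveal the response. In general, a capable system looks incapable when driven too gently.

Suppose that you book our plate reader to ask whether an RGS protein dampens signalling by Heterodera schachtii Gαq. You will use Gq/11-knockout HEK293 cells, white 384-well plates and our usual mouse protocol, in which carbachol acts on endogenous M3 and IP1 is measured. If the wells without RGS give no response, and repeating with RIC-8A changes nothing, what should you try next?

You have borrowed settings from an easy responder, and they may leave a harder one below threshold. Mouse Gαq is your short segment and the nematode protein your long one, so abandoning the construct could cost you a workable experiment.

The vessel needs only one supplement, but you may need two. Keep the RIC-8A and add M3 plasmid as well. Nematode Gαq can remain silent with either and respond with both, perhaps because one helps folding while the other offsets weak coupling. We suggest starting future projects this way.

For 2.8 million cells in a 10 cm dish, use 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3, 2.4 µg vector and 24 µg polyethylenimine. Experience elsewhere is mixed, so pilot both, each and neither against matched Gαq-free controls. Introduce the RGS only once you have a reproducible, dose-dependent response.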